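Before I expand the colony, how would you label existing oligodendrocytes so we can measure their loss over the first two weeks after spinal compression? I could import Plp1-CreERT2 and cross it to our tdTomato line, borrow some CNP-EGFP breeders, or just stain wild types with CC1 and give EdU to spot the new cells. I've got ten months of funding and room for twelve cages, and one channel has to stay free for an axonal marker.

I'd import Plp1-CreERT2 and cross it to tdTomato. It's the only option that permanently marks cells present before injury, so replacements won't hide their loss.

Allow two to three months for import and three to four for breeding and growing up. Three breeding cages, ideally using homozygous reporters, leave nine for offspring. At six to eight weeks, give tamoxifen at 75 mg/kg intraperitoneally for five days, then wait two to three weeks before compression, since tamoxifen can affect injury outcome.

Collect shams and injured cords at roughly 2, 7 and 14 days, starting with five or six per group. DAPI, tdTomato and CC1 leave one channel for axons. Count nucleated, double-positive cells at fixed distances from the epicentre, because phagocytes take up red debris. Check labelling efficiency, PDGFRα-positive OPC labelling and leak without tamoxifen in the first litter.

The alternatives suit different circumstances:

- Wild types with CC1 and EdU are better if import will take over three months. Give EdU continuously from injury, and add Olig2. You'll underestimate loss where OPCs differentiate without dividing.
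- CNP-EGFP is useful for the first few days, but new cells also turn green, so later counts show only net change.

Get a firm delivery date before expanding, and use the wait to settle compression severity in wild types.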